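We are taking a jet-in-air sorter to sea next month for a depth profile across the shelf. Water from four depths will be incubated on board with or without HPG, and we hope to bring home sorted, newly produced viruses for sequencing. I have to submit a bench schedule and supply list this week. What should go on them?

Reserve six hours for an oxygen-free click reaction with just 0.1 µM AF647-picolyl-azide, and pack argon. Virions will be barely detectable on your sorter, and a half-hour reaction risks hiding them. The slower preparation can deliver stronger signal with less background, and the DNA can still be amplified.

Start each day by concentrating samples and washing three times on 100 kDa filters with 0.02 µm-filtered PBS. Gas all solutions with argon. Combine particles and dye in about 250 µL with fresh CuSO₄ (0.5 mM), THPTA (2.5 mM), aminoguanidine (25 mM) and sodium ascorbate (25 mM). Keep the tubes sealed, nearly full and dark at room temperature.

Follow with filter washes and SYBR Gold, chill to 4 °C, and sort inside 12 hours. Each depth's no-HPG sample, treated identically, defines its AF647 and side scatter gate. Ashore, use liquid nitrogen, alkaline lysis and multiple displacement amplification.

The ideal duration is unsettled. Before sailing, try both times with controls at constant settings, accepting 30 minutes only if separation is adequate.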